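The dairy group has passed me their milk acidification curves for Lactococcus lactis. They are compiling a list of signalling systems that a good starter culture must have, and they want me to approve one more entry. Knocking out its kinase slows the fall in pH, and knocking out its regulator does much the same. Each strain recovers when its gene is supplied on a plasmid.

Removing one partner leaves the other in the cell, where it may cause trouble of its own. That could explain both slow curves, and both rescues, since each plasmid reunites the pair. I cannot say how common this is, so I will request a clean double deletion and run it beside the parent and singles in one batch of milk.

If it lags and restoring both genes corrects that, I will approve the entry. If its confidence interval excludes a delay that matters for production, the system is dispensable under these conditions.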